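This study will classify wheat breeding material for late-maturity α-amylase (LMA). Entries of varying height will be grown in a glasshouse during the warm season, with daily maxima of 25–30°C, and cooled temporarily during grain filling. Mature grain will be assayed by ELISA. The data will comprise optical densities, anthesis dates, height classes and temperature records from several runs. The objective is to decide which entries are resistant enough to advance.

**Reference lines.** Classification depends chiefly on the choice of negatives. We will use at least two cultivars that normally remain low after cool shock, provisionally Hartog and Janz. Eligibility will rest on previous phenotypes or a pilot, since neither markers nor transcript levels reveal it.

Halberd, Maringa and Chinese Spring will be excluded from threshold calculations. These tall standards carry 7B (LMA-1) resistance but can express LMA when shocked in summer, raising the threshold and admitting susceptible entries. Warm growth can magnify the response to shock even though it otherwise suppresses LMA in semi-dwarfs. We will not set thresholds by height, as this would concentrate the error among tall entries.

**Design.** Every run will contain replicated shocked and unshocked sets of the negatives, the tall standards, and susceptible tall and semi-dwarf controls. Shocked controls will share the entries' treatment, beginning about 28 days after anthesis. The temperature drop achieved will be recorded.

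**Run acceptance.** Each shocked negative must lie close to its unshocked value, and shocked susceptible controls must be distinctly higher. Runs that miss either requirement will be repeated.

**Classification.** Within each accepted run, the threshold will be T = m + 3s, where m and s are the mean and standard deviation of log optical density among the verified, shocked negatives. Entries with a mean log value above T will provisionally fail. This convention will be validated against locally characterized lines.

**Confirmation.** Tall entries slightly above T will be retested, because semi-dwarf references may be stringent. As summer shocks can alter rank order, entries failing only in that season will be reassessed without shock under 22–23°C days and 15°C nights before removal.

**Local assessment.** Support for the seasonal effect is limited, and laboratories have obtained differing results. We will therefore report unshocked tall standards as the assay baseline and their increase under shock as a measure of induction severity at this site.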